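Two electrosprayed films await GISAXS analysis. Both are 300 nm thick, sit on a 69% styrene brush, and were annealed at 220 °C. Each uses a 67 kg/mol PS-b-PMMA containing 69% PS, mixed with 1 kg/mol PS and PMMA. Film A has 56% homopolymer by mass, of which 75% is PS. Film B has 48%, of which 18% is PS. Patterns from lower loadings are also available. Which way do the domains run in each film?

Start from horizontal cylinders in A and mostly vertical lamellae in B, although neat copolymer rules suggest the reverse. The reasoning runs from composition to scattering.

1. Balance the mass. With homopolymer fraction h, copolymer PS fraction f and additive PS fraction s, total PS is (1 − h)f + hs. This gives 0.72 for A and 0.45 for B. Lamellae appear below roughly 0.46–0.60, depending on the additive ratio, so A should be cylindrical and B lamellar.

2. Check that order is plausible. Expect poor order below h ≈ 0.2 and the best around 0.5–0.6. Disorder sets in from about 0.5 for PMMA alone to 0.7 for PS-rich additions. Both films should order.

3. Consider the substrate, which is the decisive step. Chain ends favor hard walls, and short chains have many ends per unit mass, so they probably accumulate there. Neutrality values for neat films omit this contribution.

4. Compare orientations. In A, horizontal cylinders exclude PMMA homopolymer amounting to h(1 − s) = 0.14 of the film, a cost offset by covering the PS-rich brush with PS. In B, horizontal lamellae would exclude 0.39. Vertical lamellae avoid this by giving both homopolymers access.

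5. Derive the peaks. A lying hexagonal lattice has first-order reflections 30° above the film plane, with an in-plane component q* cos 30° = (√3/2)q*. Mistaking this for q* exaggerates the period by about 15%. Standing lamellae repeat laterally, giving q*, 2q* and 3q*.

6. Read the patterns. Locate q* by following it from low loading, then look for those signatures. A ring signals random orientation, and flat lamellae may hide behind the beamstop.

7. Image cross sections to see whether the orientation reaches the substrate.

The enrichment in step 3 is an inference from a narrow range of conditions. With longer homopolymers, another brush or strongly confined films, determine orientation on the actual blend.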